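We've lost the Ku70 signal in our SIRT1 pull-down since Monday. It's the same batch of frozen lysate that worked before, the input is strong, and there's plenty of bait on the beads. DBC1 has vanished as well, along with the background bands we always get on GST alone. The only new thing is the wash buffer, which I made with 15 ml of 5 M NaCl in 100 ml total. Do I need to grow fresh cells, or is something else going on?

You don't need fresh cells, because the wash buffer is almost certainly responsible. Diluting 15 ml of 5 M NaCl to 100 ml gives 750 mM, five times the usual 150 mM. That much salt can strip Ku70, DBC1 and the normal background, while GST stays bound to glutathione, which is exactly your pattern.

Remake it with 3 ml of 5 M NaCl per 100 ml. Check whether you were following a recipe for a 5× stock, in which case the other ingredients may be too concentrated as well. Use the formulation that worked before, or a typical wash of 50 mM Tris at pH 7.5, 150 mM NaCl and 0.1% NP-40.

Repeat with another aliquot of the same lysate and three or four quick, cold washes. If you have enough, split the beads after binding and wash half in each buffer. Getting Ku70, DBC1 and the background back only at 150 mM settles it. Any first wash saved from the failed runs may also contain the missing proteins, though you may need to concentrate it for blotting.

In the unlikely event that the corrected buffer fails too, check its pH and detergent concentration, and borrow some that is known to work before using more lysate.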